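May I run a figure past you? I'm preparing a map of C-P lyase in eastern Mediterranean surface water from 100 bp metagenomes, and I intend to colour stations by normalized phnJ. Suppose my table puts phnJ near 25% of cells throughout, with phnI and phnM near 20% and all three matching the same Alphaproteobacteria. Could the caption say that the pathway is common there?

Yes, it could. A phnJ map is doubtful where the gene parts company with the other required subunits, as in the large stretches of surface ocean where it runs roughly ten times above phnI. In your table, both partners would lie well within twofold of it and point to the same organisms. Any of the three would lead to your conclusion, which makes phnJ a fair summary.

Colour the stations by phnJ as intended, and write that C-P lyase is common in these samples, occurring in roughly a fifth to a quarter of cells.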